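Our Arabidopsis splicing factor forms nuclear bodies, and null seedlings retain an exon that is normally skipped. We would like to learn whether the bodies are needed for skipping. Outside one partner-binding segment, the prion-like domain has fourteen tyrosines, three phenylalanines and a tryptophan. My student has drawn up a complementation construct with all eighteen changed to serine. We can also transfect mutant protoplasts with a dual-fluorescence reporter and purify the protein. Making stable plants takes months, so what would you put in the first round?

Start with a construct that changes only the fourteen tyrosines to serine. If the eighteen-site version failed to complement, you could not tell whether you had lost the bodies or a separate activity of the other four residues.

Keeping the binding segment does not remove that risk. Human TDP43 loses much of its reporter splicing activity without the two tryptophans beside its conserved helix, even with the helix intact and droplets still forming. With just its phenylalanines turned into serines, it stops condensing yet splices nearly normally. That is evidence from one cultured cell line, so you must find out which residue type your plant protein can spare.

Alongside the tyrosine construct, build a phenylalanine-only mutant and a tryptophan-only mutant. Bodies without splicing in either would point to a second job for those residues.

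Next, image protoplasts, comparing nuclei that contain equal concentrations of protein. Should the bodies be hard to resolve, swap the RNA-binding domains for a fluorescent protein for this screen. Add further substitutions to the tyrosine mutant only if it continues to condense.

Then purify the full-length candidate and wild type. Test both over a range that exceeds the natural nuclear concentration, with and without RNA, since RNA can bring back weak condensation.

For activity, calculate each protoplast's skipping-dependent fluorescence divided by its constitutive fluorescence, and graph that against the level of tagged factor. Wild type, a prion-like domain deletion and an RNA-binding deletion will set the scale.

Finally, make stable plants expressing roughly native amounts and assay the endogenous exon and several other targets. These may disagree with the reporter.

If any noncondensing version restores skipping, visible bodies are probably unnecessary for it, though smaller assemblies might still contribute. If none does, the question stays open.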